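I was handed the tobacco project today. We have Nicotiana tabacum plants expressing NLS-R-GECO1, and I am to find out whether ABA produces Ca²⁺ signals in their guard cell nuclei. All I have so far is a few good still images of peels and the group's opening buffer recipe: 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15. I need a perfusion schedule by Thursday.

Most people would keep opening buffer flowing and add ABA, trusting low calcium and high potassium to hold the cells at rest. In Arabidopsis, though, that little calcium can set nuclei fluctuating. ABA responses are irregular too, so I could not easily separate them, and an active baseline would shrink my normalized amplitudes.

The evidence is narrow and tobacco may differ. My first job is therefore to run full-length recordings with and without CaCl₂, each including a switch to vehicle. If traces wander without calcium, I will look for carryover and focus drift.

If omission gives quiet nuclei, I will open stomata in complete buffer for three hours in light, then perfuse without CaCl₂ or any chelator. Imaging every ten seconds, I will collect five minutes of baseline and 45 minutes with 20 µM ABA in that same solution. Five final minutes in 100 mM CaCl₂ will show whether silent nuclei have a working sensor. I must switch peels one at a time, since a long wait without calcium could weaken their responses.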